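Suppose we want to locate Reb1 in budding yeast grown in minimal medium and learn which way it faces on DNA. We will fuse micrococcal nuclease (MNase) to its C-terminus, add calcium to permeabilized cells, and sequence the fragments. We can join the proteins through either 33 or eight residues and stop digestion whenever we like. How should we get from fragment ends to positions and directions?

1. Each fragment end records a cut. Cuts come from enzyme held at a binding site and from enzyme meeting accessible DNA nonspecifically. We want the first contribution.

2. Tethered enzyme cuts what it can reach. It is tempting to deduce that a shorter tether narrows the pattern, but that assumes linker length determines the cut positions. In practice, dropping 3×FLAG to leave eight residues preserves essentially the same pattern, as with Reb1, or, in bench experience, can abolish cleavage. With no resolution to gain, we choose 33.

3. Bound factor concentrates enzyme beside its sites, so those are cut quickly, while longer digestion lets other cuts accumulate. We therefore use 2 mM calcium at 30°C and call peaks at about 30 seconds. Late peaks with poor motifs could reflect brief binding or nonspecific cutting in nearby open chromatin, so they require independent validation.

4. Counts grow with sequencing depth. For c(x) ends at base x, genome size G and N mapped fragments, the comparable quantity is n(x) = c(x) × G/N.

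5. We assume that free nuclear MNase, digested and scaled identically, approximates the background. This gives s(x) = n_fusion(x) − n_free(x). The assumption does not cover extra cutting near a bound fusion, so subtraction cannot confirm the late peaks.

6. Motifs occur on both strands, and pooling them blindly would make one-sided cuts look symmetric. We therefore select strong matches (p < 0.001), reverse the minus-strand windows, and average s(x) at each base across 100 bp.

7. A consistent excess on one flank requires a consistent orientation. The converse fails, because an oriented protein may let the enzyme reach both flanks.

C-terminally tagged Reb1 cuts mainly upstream, so we will take both position and direction from the 30-second, long-linker sample.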